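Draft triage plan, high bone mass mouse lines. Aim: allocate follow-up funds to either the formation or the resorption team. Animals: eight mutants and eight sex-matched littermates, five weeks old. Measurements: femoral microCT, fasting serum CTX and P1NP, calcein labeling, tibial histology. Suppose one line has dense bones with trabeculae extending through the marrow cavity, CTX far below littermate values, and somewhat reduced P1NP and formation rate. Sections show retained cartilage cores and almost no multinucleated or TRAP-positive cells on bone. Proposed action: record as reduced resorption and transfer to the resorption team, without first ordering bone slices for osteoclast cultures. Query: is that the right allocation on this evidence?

Could excess formation produce these dense bones? I would then expect raised P1NP or a higher calcein formation rate. Both are somewhat reduced. Does that reduction point to a separate osteoblast problem? It need not. Formation is coupled to resorption and commonly falls when osteoclasts are scarce. Less formation also would not fill the marrow with bone.

Could the low CTX mislead me? Feeding, age and sex all affect it, but these are fasting samples compared with matched littermates. The difference is large, and the histology agrees independently. Could the cartilage cores simply reflect youth? They are normal just beneath the growth plate at five weeks. Here they accompany trabeculae running through the marrow cavity. That suggests the primary spongiosa was never cleared.

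Might osteoclasts be present but invisible? Acid decalcification or harsh processing can destroy TRAP activity. However, it would not erase large multinucleated cells, and those are missing too. Nor would a failed stain lower serum CTX. I read this as osteopetrosis with very few osteoclasts.

What if the fault begins in osteoblasts or osteocytes? They might fail to supply RANKL or CSF1. Alternatively, the precursors might fail to respond. I cannot tell which from these data. Would it change the allocation? No, because both routes cause bone to accumulate through failed resorption. Separating them is the follow-up work being funded.

Would bone slices help first? They are most useful when osteoclasts are plentiful and their ability to dig pits is in doubt. Here the next question is whether osteoclasts can form at all. That can be tested on ordinary plastic. Even normal pits in a culture supplied with cytokines would not overturn the deficit in the animal.

Yes, I am confident that this is the right allocation. Record reduced resorption and transfer the line without ordering bone slices first.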